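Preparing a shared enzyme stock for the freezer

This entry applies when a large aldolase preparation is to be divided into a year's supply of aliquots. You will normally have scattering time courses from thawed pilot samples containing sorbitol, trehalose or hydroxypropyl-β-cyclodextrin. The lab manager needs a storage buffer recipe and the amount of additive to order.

1. Hold the order until you have measured recovery. A level trace can mean that aldolase precipitated before recording and the clumps simply stopped growing.
2. Freeze pilots at the intended protein concentration, with additive from well below 1 mM to tens or hundreds of millimolar. Small doses help some proteins, but full protection can take many times the dose that levels the trace.
3. Thaw, centrifuge and calculate loss as 1 − A/A₀, using supernatant absorbance A and never-frozen absorbance A₀. This counts damage whenever it occurred. Prefer an ultracentrifuge, because gentler spins may leave aggregates suspended.
4. Select an additive and dose giving zero loss. Follow this result even if scattering disagrees, since an apparently weak additive may preserve solubility best.
5. Check the supernatant by sedimentation velocity or circular dichroism, and assay activity separately. Soluble enzyme may be misassembled or inactive.
6. Calculate grams to order as the selected molarity × batch volume in litres × molar mass. Repeat the pilots if buffer or freezing conditions change, because doses may not transfer.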